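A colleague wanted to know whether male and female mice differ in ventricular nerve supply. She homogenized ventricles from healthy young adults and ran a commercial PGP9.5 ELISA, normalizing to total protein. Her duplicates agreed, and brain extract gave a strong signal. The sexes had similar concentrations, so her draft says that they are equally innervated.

An ELISA reading arises from all the cells homogenized, and cardiomyocytes make PGP9.5 (UCHL1) too. Limited mouse evidence puts their contribution at around three quarters in healthy hearts. Even halving the nerves would then lower her reading by only about an eighth, so similar concentrations cannot establish equal innervation. She should relabel the result as total myocardial UCHL1. To compare nerves, she should stain matched sections for PGP9.5, troponin T and tyrosine hydroxylase, then divide the area of fibers outside myocytes by myocardial area for each heart.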